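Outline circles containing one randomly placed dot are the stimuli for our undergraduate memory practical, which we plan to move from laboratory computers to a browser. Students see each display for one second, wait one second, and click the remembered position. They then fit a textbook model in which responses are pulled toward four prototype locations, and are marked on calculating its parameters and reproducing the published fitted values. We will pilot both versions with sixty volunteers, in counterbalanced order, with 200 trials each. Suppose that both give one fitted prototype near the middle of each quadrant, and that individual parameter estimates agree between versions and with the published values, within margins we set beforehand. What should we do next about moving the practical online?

The practical needs to give students data from which they can calculate the model's parameters and recover the published values. Could a browser spoil that? Screens vary in size, so the circle will cover different visual angles. But positions can be expressed relative to its radius, and enlarging a circle leaves its quadrants where they were. Size could still alter memory precision, and therefore the weight given to the prototypes, but that would appear in the parameter estimates, which agree within the preset margins.

What about timing and pointing? A frame at 60 Hz lasts about 17 milliseconds, so a slip of a frame or two changes a one-second interval by roughly two or three percent. That is too little to matter much, and response speed isn't being measured. A trackpad might add scatter, but with 200 trials, about fifty per quadrant, random error in a quadrant's average shrinks roughly sevenfold. Any important systematic distortion from the browser version would again have shown up in the comparison.

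Could the agreement itself be misleading? Practice might carry over between sessions, but counterbalancing spreads it across both versions. Similar group averages might conceal poor results for particular students, but here the individual estimates agree, across sixty people. Setting the margins beforehand also makes this positive evidence of equivalence, which a merely nonsignificant difference would not be.

Do I need to worry that a model with four prototypes will tend to find four, whatever memory really does? That would matter if the aim were to prove the theory. These students are marked on fitting a specified model and reproducing its values, and the pilot tests exactly whether they can obtain those values online.

Given those results, I am confident that the browser version serves the teaching purpose as well as the laboratory one. The next step is to move the practical online as planned.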